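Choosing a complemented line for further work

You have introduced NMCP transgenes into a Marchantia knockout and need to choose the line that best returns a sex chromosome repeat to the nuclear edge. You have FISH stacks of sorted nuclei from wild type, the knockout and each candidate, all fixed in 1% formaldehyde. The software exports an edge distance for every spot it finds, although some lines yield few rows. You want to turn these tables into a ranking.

Repeat the FISH starting at 0.1% formaldehyde before ranking anything. Routine fixation can hide the repeat in mutant nuclei, so a partly rescued line could look fully rescued if only its normal nuclei yield spots.

Because 0.1% is only a working value, also try 0.3% and 1% across the lines, holding time and temperature constant. Divide signal-bearing intact nuclei, including diffusely labelled ones, by all intact nuclei. Select one concentration giving high, comparable fractions, sound DAPI outlines and the usual wild-type pattern. Rank edge distances from that condition alone.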